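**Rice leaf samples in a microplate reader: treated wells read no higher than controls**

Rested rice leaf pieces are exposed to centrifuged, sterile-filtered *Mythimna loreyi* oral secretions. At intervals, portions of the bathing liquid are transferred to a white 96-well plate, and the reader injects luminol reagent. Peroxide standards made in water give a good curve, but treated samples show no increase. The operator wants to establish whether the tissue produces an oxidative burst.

**Likely cause.** Secretions carried over with the bathing liquid suppress the light reaction. They interfere even at 1:500 and can obscure a burst completely. Standards made in water cannot reveal this.

The inhibitor is unidentified but behaves like a small molecule, so filtering, spinning and heating are unlikely to help. Extra dilution reduces the elicitor as well.

**Remedy.** Remove the interference by dialysis.

1. Obtain secretions from late-instar larvae that have eaten rice for at least three days. Set aside a crude portion.
2. Pellet debris, for example for 10 minutes at 14,000 × g and 4°C. Measure the supernatant volume.
3. Transfer it, unheated, to **3.5 kDa cut-off** tubing. As a starting schedule, dialyze overnight against a large excess of cold water, replacing the water several times.
4. Recover the liquid **within the tubing**, measure it again, and store portions at −80°C.
5. Treat rested leaf pieces at **1:100 final**. The volume to add is (bathing volume / 100) × (recovered volume / starting volume).
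6. Sample before addition and at roughly **one, three and five hours**, with water-treated tissue on every plate. Convert light to H2O2 with a standard curve and subtract the initial value.

**Verification.** Support for this remedy comes from one insect on rice in a tube luminometer, so verify it in your reader, particularly if you use a continuous peroxidase-based assay. Prepare tissue-free water, crude secretions and dialyzed secretions at working strength, each with and without 2 µM H2O2. Read after five minutes and calculate:

Recovery = (spiked sample − unspiked sample) / (spiked water − unspiked water)

If the dialyzed material still scores well below one, extend dialysis and make the standards in that preparation. Then confirm that it stimulates leaf tissue.

**Interpretation.** Report the result as a response to the high-molecular-weight fraction, because fatty acid conjugates and short peptides may have been removed.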